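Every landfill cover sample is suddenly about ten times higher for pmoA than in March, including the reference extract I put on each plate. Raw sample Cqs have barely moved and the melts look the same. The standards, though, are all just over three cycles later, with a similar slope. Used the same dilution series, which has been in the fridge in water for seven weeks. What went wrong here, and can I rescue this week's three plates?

Your standards have almost certainly lost about 90% of their amplifiable DNA, and the plates should be recoverable. Dilute DNA in water sticks to tube walls and degrades over weeks. A curve running 3.3 cycles late inflates every result tenfold, while the steady reference Cq shows that the reaction itself is working.

Storage losses often hit the lowest dilutions hardest, so with such an even shift, check that the threshold and entered standard quantities match March. Then measure your frozen stock by fluorometer, make a fresh series, and run it beside the old one with the reference extract. The fresh standards should return to the March Cqs. If they are also late, prepare new stock.

To rescue the three plates, reanalyse them with the same threshold settings against the March curve, or the fresh one if it agrees. This is reasonable provided each plate's reference Cq falls within its usual range, typically about half a cycle. Include five or six of this week's samples on the check plate to confirm the recalculated values, and record that you used an imported curve. Rerun any plate that fails those checks, and avoid simply dividing everything by ten.

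From now on, freeze concentrated standard in single-use aliquots and dilute it on the day in low-binding tubes, using low-EDTA TE with about 10 ng/µL carrier such as yeast tRNA.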